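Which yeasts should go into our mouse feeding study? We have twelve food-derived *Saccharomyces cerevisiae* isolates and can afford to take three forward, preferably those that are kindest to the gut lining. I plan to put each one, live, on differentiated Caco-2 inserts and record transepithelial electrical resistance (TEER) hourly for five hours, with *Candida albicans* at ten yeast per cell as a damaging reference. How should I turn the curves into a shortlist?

Base the shortlist on dye leakage and junction proteins, and extend the run to at least seven hours. Live yeast, harmless or otherwise, push Caco-2 TEER up for about six hours. Even your *Candida* reference will climb while its junctions open, so five-hour curves could make a damaging isolate look like a winner.

Put 1 mg/mL Lucifer Yellow in the apical chamber at the start and follow basal fluorescence, F, at 425 nm excitation and 540 nm emission. Against yeast-free inserts, relative flux is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Anything reliably over 100 is leaking more than the control.

A clear leak takes around seven hours to show, so an earlier negative clears nobody. Cover that period by staining ZO-1 at two hours and blotting membrane extracts for ZO-1 and occludin at two, four and six. Assay cell death too, since dying cells pass dye.

Choose your three from the isolates that keep junction proteins in place, with no excess leakage or cell death.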